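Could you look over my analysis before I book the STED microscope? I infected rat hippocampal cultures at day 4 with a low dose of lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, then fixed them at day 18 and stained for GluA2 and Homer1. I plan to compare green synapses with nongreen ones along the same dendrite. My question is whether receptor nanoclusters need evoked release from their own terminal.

Change the control before booking. Nongreen terminals can contain enough toxin to lose VAMP2 without showing any GFP. No threshold excludes them, and they pull a real effect toward zero.

1. Split your next preparation, and sparsely infect half with the toxin virus and half with synaptophysin-GFP alone, both on day 4.
2. In each half, image only synapses with clearly green terminals, on cells lacking GFP themselves.
3. Compare coverslip averages, blocking by preparation as you repeat this.
4. Confirm silencing with FM dye, and compare network activity, since differences between dishes could mimic a local effect.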